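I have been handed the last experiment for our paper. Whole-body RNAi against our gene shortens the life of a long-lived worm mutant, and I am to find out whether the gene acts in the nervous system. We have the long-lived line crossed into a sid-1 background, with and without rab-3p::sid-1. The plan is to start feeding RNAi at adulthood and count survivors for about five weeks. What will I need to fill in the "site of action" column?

I need this strain to stay neuronal for five weeks, and I can't assume that. Transgenes driven by rab-3 can express in the intestine from about adult day 5, and rab-3p::sid-1 worms can respond to intestinal RNAi. Most of my assay could be a knockdown in both tissues. The transgene-free line won't warn me, since it lacks the source of the leak.

The evidence covers only a few lines, so I'll check ours. I'll image a rab-3 reporter on days 1, 5 and 10, beside nontransgenic worms of the same age to allow for gut autofluorescence. I'll also feed our strain elt-2, bli-3 and unc-112 RNAi to test intestine, hypodermis and muscle, alongside RNAi-competent and unrescued animals.

Those developmental tests could miss a late leak, so my priority is measuring fluorescent reporter silencing in aged gut and neurons. I'll confirm that our RNAi leaves unrescued lifespan unchanged, then try intestinal knockdown with nhx-2p::rde-1 rescue. A similar shortening would mean leakage could explain everything.

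Until then, my entry for any effect is "neurons, intestine or both."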